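Dear colleague,

Whatever you keep doing to an organism is liable to work less well than it did at first. Two examples have helped me remember this.

Fluconazole combined with cyclosporin A kills Candida yeast well over the first day, but by the third the cultures are multiplying again. We don't know why. Anyone who counted only at the end would miss how vulnerable the cells were at the beginning.

Likewise, cells living with a mild stress from a deleted gene can show none of the usual markers that a sudden chemical stress brings out. A sensitive reporter can still find the pathway active. Possibly the cells have adjusted and quietened those markers. In each case, a late look understates the response.

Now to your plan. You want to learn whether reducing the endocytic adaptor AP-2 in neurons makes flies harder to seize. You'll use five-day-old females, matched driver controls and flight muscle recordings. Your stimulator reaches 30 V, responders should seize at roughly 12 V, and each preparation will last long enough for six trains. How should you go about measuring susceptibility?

If you creep upwards until each fly responds, your decisive observations will also be late looks. The weak trains would be your mild stress, and a calm fly at 30 V your third-day culture, seemingly insensitive all along. You might credit the knockdown with resistance it lacked when you mounted it. Unlike the culture, though, a fly can't be sampled without adding to its treatment, so you need separate animals.

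Subthreshold trains can apparently shield flies from later seizures, even five minutes on, and some genotypes more than others. Vesicle depletion is one untested explanation. Please don't equate failure to seize with a high threshold.

Assign half of each genotype at random to climb from 5 to 30 V in 5 V steps, and half to receive just 20, 25 and 30 V. Use 2 s trains of 0.1 ms pulses at 200 Hz, five minutes apart, stopping at the first seizure. Compare the fractions seizing, and call the knockdown less susceptible at baseline only if it seizes less on both schedules.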